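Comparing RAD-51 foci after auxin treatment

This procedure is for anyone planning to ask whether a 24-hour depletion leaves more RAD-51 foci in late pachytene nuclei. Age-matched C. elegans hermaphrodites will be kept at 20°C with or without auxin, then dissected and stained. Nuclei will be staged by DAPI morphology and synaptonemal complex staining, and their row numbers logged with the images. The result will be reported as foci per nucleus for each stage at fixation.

1. Use the ordinary comparison by stage. Nuclear speed matters when rows are used to set an exposure or reconstruct an earlier position, since nuclei slow during prophase and need about three hours for every two rows in mid-to-late pachytene. Here, stage is read directly from the fixed nucleus, and no conclusion turns rows into hours.

2. Dissect and stain both groups together, and image them with identical settings. This keeps differences in handling from appearing as differences in foci.

3. Code the images and assign stages with the RAD-51 channel hidden, so that neither treatment nor outcome influences the assignment. Keep the row numbers for finding nuclei again.

4. Count foci through the full depth of each nucleus, because a single plane misses some.

5. Summarize counts by stage for each animal, since nuclei from one worm are not independent replicates.

6. Compare treated animals with controls, and report the difference in late pachytene foci after 24 hours on auxin.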